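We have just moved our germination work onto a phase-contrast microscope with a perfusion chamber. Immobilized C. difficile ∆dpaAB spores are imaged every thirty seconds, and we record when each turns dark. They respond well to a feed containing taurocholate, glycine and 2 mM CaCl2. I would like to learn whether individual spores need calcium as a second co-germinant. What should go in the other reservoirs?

Fill the main comparison reservoir with your usual buffer, 0.2% taurocholate and 50 mM glycine, and mark it "no added calcium." Match the positive feed except for its CaCl2. Avoid chelator rinses and resin-treated solutions. Single spores, like suspensions, appear to need a few micromolar calcium to proceed, well below the signaling range. An exhaustively depleted feed could leave them bright and persuade you that the signal was essential.

Count the fraction darkening over time, using a fresh chamber for each condition. Darkening in the unsupplemented feed shows that those spores can do without the calcium signal. Nobody knows whether the trace comes from reagents or spores, so if they stay bright, repeat without flow to check for washout.

Reserve other chambers for an EGTA series spanning 0–50 µM, spaced tightly from 2 to 10 µM. Your setup may shift the threshold. At the lowest largely blocking concentration, image untreated, EGTA-only, equimolar calcium-only and combined feeds. Renewed darkening in the combination, with no boost from calcium alone, supports a trace requirement without proving a cofactor mechanism.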